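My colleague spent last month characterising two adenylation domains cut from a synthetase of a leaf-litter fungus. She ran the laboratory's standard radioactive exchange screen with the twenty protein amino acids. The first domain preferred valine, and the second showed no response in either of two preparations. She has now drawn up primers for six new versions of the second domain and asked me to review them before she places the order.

The primers can wait. Both preparations faced the same test, which detects adenylation only if it also runs in reverse. A sound protein could therefore fail twice. This behaviour is thinly documented, but checking for it takes one night.

She should rescreen the second domain against all twenty amino acids by hydroxylamine trapping, for which the forward reaction suffices. The mixture is 10 µM protein, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine in 75 mM Tris, all at pH 8. After 16 hours at 30 °C, she should develop it with acidic ferric chloride, clarify it and read at 540 nm, subtracting individual no-enzyme blanks.

The strongest hit clearly above a substrate-free control then needs an intact mass check on a construct with its phosphopantetheinylated carrier. About two equivalents of amino acid and ATP are appropriate, since surplus substrate can lead to repeated attachment and mask the single increment of amino acid mass minus 18.01 Da.

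I would support recloning if trapping also comes up empty.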